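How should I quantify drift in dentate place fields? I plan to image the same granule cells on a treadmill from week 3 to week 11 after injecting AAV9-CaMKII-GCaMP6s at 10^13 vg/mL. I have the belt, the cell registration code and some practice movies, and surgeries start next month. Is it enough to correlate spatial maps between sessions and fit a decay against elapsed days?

The fit is reasonable, but change your virus first. Strong GCaMP6s expression in granule cells can cause generalized seizures, typically six to eight weeks after injection, so your drift curve could partly describe developing epilepsy. Use GCaMP6f, which rarely causes them, even though you will miss small transients. Pilot dilutions through week 11 with the implant, and take the lowest usable dose. The evidence is thin, so check your pilots with 24–48 hours of video, EEG and EMG weekly. Seizures often subside, so a normal final session cannot clear an animal.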